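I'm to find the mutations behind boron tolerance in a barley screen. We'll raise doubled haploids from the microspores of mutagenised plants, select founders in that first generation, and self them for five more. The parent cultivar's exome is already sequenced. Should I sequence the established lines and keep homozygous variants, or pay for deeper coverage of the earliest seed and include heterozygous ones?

Differences between our cultivar and the reference are the obvious concern, but the parental exome will remove them.

I pause longer over explaining a founder through its descendants, because propagation favours those that escape a genetic cost. Yeast deletion stocks can become hardier than fresh knockouts, probably by accumulating compensating mutations.

In a selfing screen, the corresponding escape requires a heterozygous founder. A selected F1 worm can carry two interacting recessive mutations, and its line can apparently fix one while losing the other, in an essential gene. Only early material and heterozygous calls would reveal both.

My founders, however, each come from one haploid genome, doubled. Their induced mutations start out homozygous, so no partner can segregate away, and a recessive lethal would never yield a line. I'll sequence the established lines and keep the homozygous variants.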